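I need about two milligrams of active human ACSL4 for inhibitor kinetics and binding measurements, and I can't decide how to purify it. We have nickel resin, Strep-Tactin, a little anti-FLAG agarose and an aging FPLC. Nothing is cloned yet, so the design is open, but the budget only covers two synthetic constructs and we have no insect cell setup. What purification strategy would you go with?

I'd express the short isoform, which lacks the hydrophobic N-terminal extension, in E. coli and purify by nickel then Strep-Tactin. Order two codon-optimized constructs, His-SUMO and His-MBP with a TEV site, both with Twin-Strep between the cleavage site and ACSL4. Keep the C-terminus native, since tags there can slow ACSLs. That's uncertain for ACSL4, so check activity per enzyme against an untagged version made by PCR. Skip FLAG, whose capacity is too low.

Induce BL21(DE3) with 0.2 mM IPTG overnight at 18 °C, compare soluble activity from 50 mL cultures, and grow 4 to 6 liters of the winner.

Lyse in 50 mM HEPES pH 7.5, 300 mM NaCl, 10% glycerol and 0.5 mM TCEP. If activity pellets, extract with 1% DDM and purify in 0.03%. Cleave the fusion between columns, use the FPLC only to remove aggregates and fragments, and flash-freeze aliquots.

Track arachidonate activation throughout. If both constructs disappoint, try suspension HEK293 cells.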